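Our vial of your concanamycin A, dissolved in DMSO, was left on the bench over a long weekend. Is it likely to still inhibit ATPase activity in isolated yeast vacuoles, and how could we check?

It will probably still work, particularly if the vial was capped and out of direct sunlight. Concanamycin A is less stable in solution than as a solid, so some loss is possible, but it inhibits the yeast V-ATPase at low nanomolar concentrations and is usually used in large excess. Partial loss would matter mainly for dose-response measurements.

You can check it in an afternoon with your usual ATPase assay:

- Use one vacuole preparation known to be active, at roughly 5 to 10 µg of protein per reaction, in either an NADH-coupled or a phosphate release assay.
- Test 0.1, 1, 10 and 100 nM and 1 µM, preincubating for about ten minutes before adding ATP. The low doses matter most, because a saturating dose can hide substantial degradation.
- Include DMSO-only and no-vacuole controls, keeping DMSO equal throughout and at or below 1%.
- Run a fresh or properly frozen aliquot alongside if you have one, since the apparent IC50 depends on how much membrane is present.

With clean vacuoles, 100 nM should remove most of the ATPase activity. If the curve matches the reference or your earlier data within about twofold, carry on using the vial. If it is shifted further but reaches the same plateau, a higher dose will do for routine complete inhibition, though you should replace it for quantitative work.

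Poor inhibition even at 1 µM could also mean that other ATPases dominate the preparation. Adding 0.1 mM vanadate and 2 mM azide suppresses the plasma membrane and mitochondrial enzymes. If plenty of resistant activity remains, replace the stock. Bafilomycin A1 at about 1 µM works as both a cross-check and a stand-in.

Store the remainder at -20°C in small, tightly capped aliquots away from light, and let each warm before opening, because DMSO readily absorbs water.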